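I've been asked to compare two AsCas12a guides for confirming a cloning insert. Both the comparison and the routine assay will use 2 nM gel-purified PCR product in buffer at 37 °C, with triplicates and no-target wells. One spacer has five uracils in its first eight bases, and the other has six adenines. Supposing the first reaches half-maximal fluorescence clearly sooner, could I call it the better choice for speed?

The obvious worry is a stray nuclease cutting the reporter, but the no-target wells would expose that.

I am also relying on a fixed dose of reagent reaching its intended recipient, which fails when too many others take a share. A fungus grown densely barely colours in response to a nearby bacterium, possibly because each cell gets too little inducer.

For Cas12a, the other takers are partial matches in unrelated DNA. At equal numbers, these tend to delay uracil-rich seeds most and purine-rich, low-GC seeds least, so my winner could lose in a genomic extract.

But that takes abundant unrelated DNA, and my target dominates both the trial and the real samples. The conclusion would stand. I'll subtract the blanks, compare the half-times and adopt the faster guide, uracils and all.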